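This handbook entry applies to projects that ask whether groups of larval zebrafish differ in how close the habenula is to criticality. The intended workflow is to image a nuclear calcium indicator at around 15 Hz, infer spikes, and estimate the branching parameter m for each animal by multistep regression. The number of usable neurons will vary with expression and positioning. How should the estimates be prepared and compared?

1. List the neuron count and frame interval beside every all-neuron estimate. With nuclear GCaMP6s and MLspike at this rate, habenular m decreases as neurons are removed, despite the estimator's reputation for tolerating subsampling. A plain group test can thus mistake low yield for distance from criticality.

2. Where frame intervals differ, convert to the autocorrelation time, τ = −Δt/ln(m), with Δt the interval. The value of m belongs to a time step, so that 0.985 per 4 ms is only about 0.8 per 60 ms.

3. For each animal, select neurons at random at several sizes up to its total, many times per size. Rebuild the summed activity and refit each time. Repetition keeps one unusual selection from setting the result.

4. Plot mean m against the number selected. Never skip this plot, since it governs everything below. It exposes dependence on count without explaining or correcting it.

5. Retain all neurons when the curves are flat across the animals' counts. Discarding cells then gains nothing. Do not substitute a fixed minimum count for the plot, because the rough threshold of 100 neurons for severe bias in a simulated lattice at m near 0.8 need not apply to fish.

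6. Label m a possible lower bound when its curve is still rising at the animal's total. More neurons might have raised it further.

7. When curves rise and counts differ, try an equal-count comparison first. Choose the largest practical count, average each animal's fits over random draws, and test the groups. Repeat at other counts so that the finding does not rest on one cutoff.

8. Place that result next to the all-neuron one and name any excluded animals. Matching wastes neurons, removes animals below the cutoff, and can leave a bias that depends on true m.

9. State whether the group difference survives at equal counts before offering a biological interpretation.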